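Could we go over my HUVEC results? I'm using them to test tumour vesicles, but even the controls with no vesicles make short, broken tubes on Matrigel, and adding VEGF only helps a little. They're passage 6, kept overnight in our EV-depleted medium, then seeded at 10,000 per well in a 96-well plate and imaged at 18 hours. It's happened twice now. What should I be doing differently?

My best bet is that the night in EV-depleted medium is weakening the cells, especially if it lacks their usual endothelial supplements. These are the causes I'd consider, in order:

- The pretreatment may be too harsh. Keep the cells in complete endothelial medium overnight, then try just 2 to 4 hours in endothelial basal medium with 1 to 2% depleted serum.
- You may be imaging too late. Networks often peak at 4 to 8 hours and can fragment by 18.
- The Matrigel may be thin or poor. Thaw it on ice overnight, add 50 µL per well with chilled tips, and set it for 30 minutes at 37°C. Aim for a lot with about 10 mg/mL protein.
- The cells may be ageing or slightly sparse. Use passage 2 to 5, harvested at about 80% confluence, and try 15,000 per well.

To separate these, run one plate without vesicles comparing overnight complete and depleted medium. Seed each group in both complete and assay medium, in triplicate, and image at 4, 6, 8 and 18 hours.

Good early networks point to timing, while rescue by complete medium points to starvation. In that case, if your serum was depleted by 100 kDa ultrafiltration, try ultracentrifuged serum alongside it, since those filters remove most serum protein and some growth factor activity. If everything fails, thaw younger cells, then change the Matrigel lot. Save your tumour vesicles until complete medium or VEGF at 25 to 50 ng/mL clearly beats the basal control.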